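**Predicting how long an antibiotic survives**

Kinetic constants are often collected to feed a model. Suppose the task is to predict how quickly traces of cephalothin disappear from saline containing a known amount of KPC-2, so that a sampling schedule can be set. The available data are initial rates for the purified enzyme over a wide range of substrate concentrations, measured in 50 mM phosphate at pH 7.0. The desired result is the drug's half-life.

Well below Km, the half-life is t½ = ln 2/((kcat/Km)[E]), where [E] is enzyme concentration. Any error in Km therefore passes directly into the prediction. These data carry a large one, because phosphate competitively inhibits KPC-2 with a Ki around 7 mM. It multiplies Km by 1 + [phosphate]/Ki without distorting the hyperbola. The predicted half-life would be severalfold too long, and most of the drug could vanish before the first sample. IC50 values obtained in this buffer are similarly inflated.

Obtain new constants before modeling. Use 10 mM HEPES at pH 7.0, supplemented with 150 mM NaCl and 0.1 mg/mL BSA, and limit phosphate carryover to under 0.5 mM. Validate the choice with saturation curves spanning 10 to 100 mM buffer, using NaCl to hold ionic strength constant. If Km grows while kcat holds, the buffer is competing and must be kept well below its Ki.

Then calculate the half-life from the new kcat/Km. For a model of cellular conditions, measurements in about 10 mM phosphate are reasonable, provided they are reported as apparent.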